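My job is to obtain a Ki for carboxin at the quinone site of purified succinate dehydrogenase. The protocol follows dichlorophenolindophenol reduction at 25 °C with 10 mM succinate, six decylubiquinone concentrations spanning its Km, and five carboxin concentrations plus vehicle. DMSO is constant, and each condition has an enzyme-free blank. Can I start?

Substrate and inhibitor want the same seat here, and raising either contender leaves fewer seats for the other. In native mitochondria, that makes an IC50 measured with added quinone understate an inhibitor's potency. The number misleads because it contains a contribution from competition that nobody has measured.

My enzyme is purified, however, so it has no membrane quinone pool or complex III to work with, and supplying quinone is the proper method. Since the protocol varies its concentration, the competition is measured too, and is exactly what gives me Ki.

I can go ahead. I will take initial rates, subtract the blanks, fit all the curves together, and report Ki with the inhibition model that describes them.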